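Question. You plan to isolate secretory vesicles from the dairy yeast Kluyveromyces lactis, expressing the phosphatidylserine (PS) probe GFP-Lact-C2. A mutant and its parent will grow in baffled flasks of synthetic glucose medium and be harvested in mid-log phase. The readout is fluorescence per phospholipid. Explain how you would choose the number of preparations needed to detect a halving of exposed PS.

Model answer. A power calculation needs the expected change in the reading, and here the reading may include more than the target. Halving one contributor does not halve a sum. A comparable difficulty arises in mouse thymus, where qPCR may exaggerate how widely a transgene's protein is made, possibly because noncoding RNA from the opposite strand is counted along with the message.

PS-dependent fluorescence corresponds to the true message. If other fluorescence accompanies it, an experiment sized for a 50% fall will have too few replicates and may miss the defect.

In Saccharomyces cerevisiae, PS-free vesicles give an unexplained background that depends on medium. A rough estimate for synthetic medium is two-thirds of the normal signal. Halving PS would then lower fluorescence by only a sixth, requiring up to about nine times the replication at equal scatter. Whether K. lactis behaves similarly must be checked.

I would first run a pilot with the parent and a PS-free cho1Δ derivative, if viable, using the same probe and medium and starting with 1 mM ethanolamine for both. I would power the experiment to detect half the gap between them, treating overlapping controls as an uninformative assay. Every subsequent run would include both controls and yield one value of (mutant − PS-free)/(parent − PS-free).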